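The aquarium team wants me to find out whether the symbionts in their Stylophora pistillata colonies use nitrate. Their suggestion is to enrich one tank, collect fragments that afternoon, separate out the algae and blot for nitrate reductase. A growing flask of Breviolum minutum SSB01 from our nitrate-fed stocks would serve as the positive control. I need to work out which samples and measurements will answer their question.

I could get empty lanes throughout and learn nothing about nitrate use. Routine SSB01 shows little or no nitrate reductase even while growing on nitrate, and corals that haven't been depleted of nitrogen can stay blank despite enrichment.

The control has a proven fix. I'll give SSB01 four days in nitrogen-free f/2, then 500 μM nitrate as its sole nitrogen source, lit at 150 μmol photons per square metre per second. Cells taken directly from that medium at three and six hours give a band near 110 kDa. Purified plant enzyme and cytochrome f will tell me whether the assay itself needs attention.

I can't count on the same response from these colonies. Nitrogen-depleted corals returned to natural seawater give a weaker signal that fades between three and six hours, and extra nitrate doesn't reliably boost it, either there or in freshly isolated symbionts. Depletion would also alter the nutrition the team is asking about.

I'll run induced SSB01 on any coral blot, and answer their question by measuring nitrogen-15 incorporation from labelled nitrate into the symbionts of unstarved fragments.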